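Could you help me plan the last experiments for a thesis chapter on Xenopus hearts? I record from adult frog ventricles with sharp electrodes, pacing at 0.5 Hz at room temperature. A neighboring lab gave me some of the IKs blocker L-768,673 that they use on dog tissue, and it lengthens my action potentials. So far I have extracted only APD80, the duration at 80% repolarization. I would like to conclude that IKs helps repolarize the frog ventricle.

Blocking IKs should mainly delay the final downstroke, and should matter more when IKr is unavailable to compensate. APD80 alone shows neither feature. Mammalian blockers can also mislead in other animals: JNJ303 prolongs zebrafish action potentials while leaving their IKs channels almost unblocked. I can't say whether your compound does that in frogs, so test it.

1. Return to your traces and extract APD25, the duration at 25% repolarization. Relative to vehicle recordings of matching length, look for APD80 − APD25 to rise and APD25/APD80 to fall.

2. In new preparations, apply E4031 until duration stabilizes, then add your blocker alongside it. Look for greater percentage prolongation than your blocker produces alone. Confirm that E4031 itself works in your tissue, since this test depends on removing IKr.

3. Voltage clamp frog Kv7.1, with and without added frog KCNE1, at your bath concentration to verify inhibition.

Make your claim if all three agree. If the added time comes early and the downstroke is unchanged, write that the pattern suggests a different target, allowing that a few hearts could hide a small late effect.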